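Whenever objects are identified by outline, unrelated objects of the same shape join the count.

In bird tissue, the parasite Leucocytozoon forms a giant stage inside a capsule. Many small parasites packed into a blood vessel look much the same, with the vessel wall imitating the capsule. Staining for vascular muscle and examining the lining help to separate them.

In gas-detector maps of radioactive particles, air pockets in the resin produce extra spots, probably through charge buildup and discharge. Their timing helps to expose them, since their counts tend to rise and level off while long-lived sources stay steady. Both cases need evidence beyond shape.

Exercise

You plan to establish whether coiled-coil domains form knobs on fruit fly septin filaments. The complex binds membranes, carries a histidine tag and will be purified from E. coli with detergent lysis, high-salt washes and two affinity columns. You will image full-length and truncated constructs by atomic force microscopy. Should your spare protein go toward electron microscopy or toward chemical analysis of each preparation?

Solution

A knob is only a shape, so anything bulging from the filament could qualify, as the vessel and the air pocket do. Here the candidate is bacterial lipid. Yeast septins apparently carry it through such purifications, and show periodic clusters that could be mistaken for domains. Electron microscopy shows clusters too, and truncation would remove a domain and its cargo alike. For fly septins this is a suspicion to test.

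Choose chemical analysis. Extract each construct and a buffer blank with chloroform and methanol, and identify phospholipids and residual detergent. Measure phosphorus in the washed organic phase, with a lipid spike for recovery and standards for the detection limit, and calculate phospholipid per complex. Call the knobs protein only if lipid is undetectable and their volume is constant and fits the domain.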